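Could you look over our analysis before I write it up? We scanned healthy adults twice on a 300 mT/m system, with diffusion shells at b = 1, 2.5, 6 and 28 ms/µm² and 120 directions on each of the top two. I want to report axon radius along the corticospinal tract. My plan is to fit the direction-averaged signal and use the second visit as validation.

A biased radius can repeat beautifully, so your key test is whether two estimates from the same scan agree.

Fit sixth-order spherical harmonics to both upper shells with a Rician likelihood. The zeroth- and second-order norms, divided by the unweighted signal, are the spherical mean (SM) and spherical variance (SV). Average them within coherent segments to an SNR near 100, because noise inflates SV. Obtain parallel diffusivity D∥ from a standard-model fit at b ≤ 6.

Solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) twice, using y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Shell 1 is the lower, and κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient amplitude G, pulse duration δ and D₀ ≈ 2.5 µm²/ms.

A single axonal compartment requires matching radii. Test their paired differences, and compare their concordance with that between visits. If an offset survives plausible diffusivities and simulated noise, report both as effective MR radii. Neither is safely glia-free: SV cancels somas, but glial processes can inflate both, usually SM more.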